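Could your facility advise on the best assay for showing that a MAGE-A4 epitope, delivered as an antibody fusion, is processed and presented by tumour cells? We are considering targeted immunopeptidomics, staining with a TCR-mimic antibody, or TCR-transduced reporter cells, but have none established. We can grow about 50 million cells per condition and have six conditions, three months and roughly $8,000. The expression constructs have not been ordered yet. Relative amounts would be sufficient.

We'd use TCR-transduced reporter cells, which are sensitive, need few tumour cells and should fit your budget. This assumes a published TCR exists for your epitope, as it does for the common HLA-A*02:01 one.

Design the fusion with about 15 native residues on each side of the epitope. One ending at the epitope can load surface HLA without processing, while very short tails may be poorly removed. The best length for MAGE-A4 is uncertain, so try two or three tails and keep the strongest that presents after incubation at 37 °C but not 4 °C.

1. In weeks 1 to 3, order the fusion and TCR constructs, using mouse TCR constant regions to aid pairing. Obtain TCR-knockout Jurkat NFAT reporters expressing CD8, and choose tumour cells with the right HLA and antibody target but no MAGE-A4. A375, for example, already expresses it.
2. In weeks 4 to 7, transduce, sort and validate against tumour cells pulsed with 1 pM to 10 µM peptide.
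3. In weeks 8 to 12, treat targets with titrated fusion for 6 to 24 hours, wash well, and coculture 50,000 of each cell type, reading luciferase at six hours. For the temperature comparison, fix targets before coculture. Run three repeats and report peptide equivalents from a standard curve.

Include untreated cells, a nontargeting fusion and HLA-mismatched targets. Cells fixed before adding fusion will reveal surface loading by free peptide or intact fusion, which can mimic processing. Allow roughly $4,000 to $6,000, and borrow the reporter line if possible, since commercial ones can consume the budget.

A validated TCR-mimic antibody is quicker but may miss the few complexes that delivery produces. Targeted immunopeptidomics is best for proving peptide identity, but 50 million cells may be marginal, so reserve it for your best condition, scaled up, plus a control.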